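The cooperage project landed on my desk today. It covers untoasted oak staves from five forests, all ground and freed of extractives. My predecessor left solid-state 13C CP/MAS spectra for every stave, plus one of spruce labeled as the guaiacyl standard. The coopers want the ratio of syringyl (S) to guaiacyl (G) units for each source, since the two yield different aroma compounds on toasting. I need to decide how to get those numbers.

My first thought was to scale the spruce at 148 ppm, take it away, and treat the rest as S. But spruce carries a 153 ppm shoulder that oak G lignin probably does not match, so I would be discarding real S. I might order the forests correctly while reporting ratios about half their proper size and too much alike.

I will fit the oak directly. I need pseudo-Voigt peaks at 153 ppm for S and at 148.5 and 146.5 ppm for G, plus anything overlapping them. I will tune these on a typical stave, starting at 90% Gaussian and keeping positions within about 0.1 ppm. The crucial step is then to hold positions, widths and shapes constant, so only amplitudes change between staves. Dividing the S area by both G areas combined gives the ratio, since each unit contributes two carbons.

About seven reruns, starting from 90% down to 10% Gaussian, will give me a mean and show how sensitive the fit is. This approach comes from poplar and not every lab finds the same, so I will inspect the residuals at both extremes and send a few staves for HSQC.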